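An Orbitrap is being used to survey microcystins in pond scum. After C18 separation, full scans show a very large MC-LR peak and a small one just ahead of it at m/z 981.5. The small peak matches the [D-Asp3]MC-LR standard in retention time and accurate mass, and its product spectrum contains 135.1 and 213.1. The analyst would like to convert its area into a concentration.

Removing a methyl anywhere from MC-LR gives the same formula, so no resolving power separates the resulting precursors. Isomers lacking an Adda backbone methyl can also coelute with [D-Asp3]MC-LR and yield 135.1 and 213.1. Measured area then equals analyte plus isomers.

A fragment, however, loses 14 Da only if it spans the demethylated site. The D-Asp3 variant therefore gives 539.3 and 375.2, whereas the Adda variants give 553.3 and 361.2. Acquire targeted MS/MS of 981.5, quantify on 539.3 against the standard, qualify on 375.2, and extract the other pair to expose interference.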